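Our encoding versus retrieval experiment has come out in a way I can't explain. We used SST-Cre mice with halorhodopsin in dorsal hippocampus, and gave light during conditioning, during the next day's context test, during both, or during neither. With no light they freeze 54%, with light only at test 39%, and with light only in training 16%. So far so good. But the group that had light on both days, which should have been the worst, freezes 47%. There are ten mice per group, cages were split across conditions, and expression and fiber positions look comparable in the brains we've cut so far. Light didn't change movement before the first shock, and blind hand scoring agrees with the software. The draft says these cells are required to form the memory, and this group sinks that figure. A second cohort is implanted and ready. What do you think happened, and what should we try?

My best bet is state-dependent memory. Both groups trained and tested under matching conditions freeze well, and both mismatched groups freeze less. Silencing SST cells probably changes which pyramidal cells represent the context, so a memory formed under light is best retrieved under light. The 47% suggests that mice can learn during silencing, so the claim that these cells are required for formation has to go for now.

The next possibility is that visible light became part of the context, or a cue for shock. Less likely, silencing promotes freezing in any previously shocked mouse, though your test-only group argues against that.

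The quickest check uses any training-only mice you haven't perfused. Retest them with light off for two minutes, on for three and off for two, in both the training box and a distinctly different chamber, in counterbalanced order. If freezing returns with light and falls afterward, the memory was there. SST silencing can evoke freezing in a new chamber, but that doesn't hold for every manipulation, so check both. Recovery only in the training box suggests that recall needs both the state and the context. Freezing in both could mean that silencing reactivates the memory, or that the light or the silencing itself became the cue.

I'd concentrate the second cohort on two groups, trained with or without light, and test every mouse both ways, in both contexts. Counterbalance the order and treat the first test as primary, since extinction accumulates. In the training box, natural recall can mask a rise, and silencing can itself disrupt that recall, as your 39% hints. Keep power and timing as before, shield the ferrules, and use a masking light in every session. Add opsin-negative mice given the same illumination, even if that takes extra surgeries. If they show the same pattern, the cause is visible light or heating, and you need better shielding or less power.

If the rescue replicates only with opsin, rebuild the figure around all four groups and argue that SST activity determines the conditions under which the memory can be recalled. To ask whether timing matters, restrict silencing to the shocks, with a control lit between shocks, so that the context is mostly encoded in the normal state. Even that brief silencing can leave a memory that needs silencing again for recall, so run the same light tests before reading low freezing as failed formation.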